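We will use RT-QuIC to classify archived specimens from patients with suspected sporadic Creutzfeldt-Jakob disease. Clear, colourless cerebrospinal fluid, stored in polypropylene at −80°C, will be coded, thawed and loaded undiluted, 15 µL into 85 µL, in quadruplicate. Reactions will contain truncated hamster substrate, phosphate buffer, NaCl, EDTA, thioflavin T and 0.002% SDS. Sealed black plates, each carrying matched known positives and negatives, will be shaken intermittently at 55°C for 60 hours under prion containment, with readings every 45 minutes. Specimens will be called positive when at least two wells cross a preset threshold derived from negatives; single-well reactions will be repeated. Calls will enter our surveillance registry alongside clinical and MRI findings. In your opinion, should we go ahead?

My first concern with cerebrospinal fluid is whether anything in it could suppress seeding. Blood can inhibit RT-QuIC, but these specimens are clear and colourless, which argues against substantial contamination. Loss of seeds in the archive also seems unlikely, because prion seeding activity is durable and polypropylene at −80°C is appropriate storage.

I wonder next about loading the fluid undiluted. Brain homogenate needs dilution to relieve inhibition, but spinal fluid contains far less inhibitory material and very little seed. Adding 15 µL to a 100 µL final reaction is reasonable, and dilution could cost weak positives.

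Could the conditions make the substrate aggregate by itself? Truncated hamster protein, 0.002% SDS and shaking at 55°C all favour rapid conversion, but together they form the second-generation assay designed for this specimen type. Sixty hours is a reasonable window, and matched negatives on every plate should expose an unstable substrate batch. Sealing limits evaporation and cross-contamination, while the positives show that each run can detect seeds.

The calling rule also holds up. Requiring two of four wells protects against an isolated spontaneous reaction, and repeating single-well results gives weakly seeded specimens another chance. Some uncommon sporadic subtypes seed poorly, so a negative cannot exclude disease. That would worry me if the assay were the registry's only evidence, but the calls will sit alongside clinical and MRI findings.

I am fairly confident that the remaining risk of misclassification reflects the ordinary limits of the assay, and I would go ahead as planned.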